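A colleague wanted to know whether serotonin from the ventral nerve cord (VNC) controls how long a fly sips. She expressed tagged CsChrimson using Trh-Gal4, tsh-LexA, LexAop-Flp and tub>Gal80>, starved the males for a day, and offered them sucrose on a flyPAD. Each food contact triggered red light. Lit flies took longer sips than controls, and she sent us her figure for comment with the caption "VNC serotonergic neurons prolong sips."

Our review asked her to change the caption. This genotype removes most brain expression, but a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) neurons can remain. The SEL cells lie where known sugar-responsive neurons do, so they could plausibly change sucrose sipping. Her controls cannot exclude this, because the light activates all the labeled groups together.

She should image the CsChrimson tag in the exact genotype she tested, co-stain for serotonin, and count SEL and PLP cells in several brains. Unless those cells prove absent, the caption should read: "Activating Trh/tsh neurons, comprising VNC cells and a few SEL and PLP cells, lengthened sips in starved males."

To narrow the location, she can activate SEL neurons with a selective driver, or remove the remaining brain expression and repeat the assay. Her original caption is justified only if sips still lengthen when imaging shows no labeled brain cells. She should not credit SEL yet either, since its sugar-responsive identity rests on position alone and its contribution is untested.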